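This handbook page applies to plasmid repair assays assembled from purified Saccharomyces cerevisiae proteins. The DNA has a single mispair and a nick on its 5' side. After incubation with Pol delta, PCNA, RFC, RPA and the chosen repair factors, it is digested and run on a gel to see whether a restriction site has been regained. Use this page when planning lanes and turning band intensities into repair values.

1. Work out the molar ratio of Msh2-Msh6 to PCNA trimer before pipetting. Abundant Pol delta restores the site by strand displacement, but Msh2-Msh6 inhibits this through its PCNA interaction. Expect partial inhibition around 0.4 to 0.8 and almost complete inhibition around 1.3.

2. Start with 100 ng DNA, 20 fmol Pol delta, 290 fmol PCNA and about 380 fmol Msh2-Msh6 in 10 µL, with RFC and RPA. Titrate the ratio, because these values apply to a CC mispair and may not transfer to other conditions.

3. Prepare four tubes: the polymerase mix, the mix plus Msh2-Msh6, the mix plus nuclease, and the mix plus both. Use about 1 fmol Exo1 or 5 pmol Rad27. You need all four because the effects do not add up. The first should give product, the second almost none, and the fourth product again, though not necessarily as much as the first.

4. Record total cut DNA and mature product separately. Displaced DNA retains a flap, making one fragment run slowly while its partner runs normally. Mature DNA gives both predicted sizes.

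5. Judge the nuclease by comparing the fourth tube with the second. Never subtract the first as a fixed blank, since Msh2-Msh6 has largely removed that signal and you would underestimate repair. There is no need to lower Pol delta.

6. Verify an empty second lane by raising PCNA above Msh2-Msh6 or reducing Msh2-Msh6. Either should restore product, which distinguishes suppression from a failed reaction. Competition for PCNA is a plausible explanation but remains unproven.

7. To demonstrate recognition, put a mispair-binding mutant in the complete Rad27 reaction, where it should fail to support repair. Other lanes cannot settle this, because that mutant still suppresses displacement and Rad27 can make mature product without Msh2-Msh6.

8. Expect no dip with Pol epsilon or scarce Pol delta, because there is no displacement background to lose.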